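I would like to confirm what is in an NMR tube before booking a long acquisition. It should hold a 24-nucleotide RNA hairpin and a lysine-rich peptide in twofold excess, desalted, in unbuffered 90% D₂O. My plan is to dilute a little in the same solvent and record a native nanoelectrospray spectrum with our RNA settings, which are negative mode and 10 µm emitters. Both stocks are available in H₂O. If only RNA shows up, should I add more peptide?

Do not top it up on that evidence. Under your spray conditions, 90% D₂O can erase the peaks of an abundant peptide while RNA remains easy to see. A correctly prepared tube could therefore look like RNA alone. Basic peptides give clear negative ions from H₂O, so their charge does not explain this by itself.

First, spray a little of the tube's contents in positive mode and look for the peptide, allowing for deuteration in its mass. Read this for presence only, because the peptide dominates in that polarity and the peak heights will not give your mixing ratio.

Next, use the stocks to make matching mixtures in H₂O and 90% D₂O. Record both in negative mode, unbuffered, at the same concentration, emitter size and settings. Isotope broadening lowers peaks somewhat, but a loss well beyond that shows solvent bias.

Emitters of about 1 µm restore resolved peaks for an isolated protein, though their value for a peptide/RNA mixture isn't established. Let the positive-mode spectrum settle whether the peptide is in the tube.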